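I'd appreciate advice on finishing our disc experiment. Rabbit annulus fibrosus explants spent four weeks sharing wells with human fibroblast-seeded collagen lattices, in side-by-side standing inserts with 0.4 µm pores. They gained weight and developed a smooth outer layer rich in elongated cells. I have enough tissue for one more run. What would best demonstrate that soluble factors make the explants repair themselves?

Most people would first stain the new layer for collagen I and cite the pore size as proof of separation. Neither settles the question. Lattice fibroblasts can reach a neighboring insert in about three weeks and spread cells and matrix over its contents. They are elongated and make collagen I, just like annulus outgrowth. How often this happens is unknown, and results across labs are mixed, so test it directly with these sensible but unvalidated checks.

Your priority is identifying the cells in that layer. Before starting, confirm that a human-specific probe detects the lattice and gives no signal in unexposed rabbit tissue. A tracking dye could become too dilute by harvest.

When plating, add cell-free lattice controls and wells where a seeded lattice faces an empty insert. Cells in that insert reveal crossover, but a vacant one cannot vouch for wells with explants, which might draw cells in.

During culture, check the floors, insert walls and explants at least once a week. Note whether repair starts before any cells arrive. Fix spares at two and three weeks if live imaging is unclear.

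At harvest, photograph each explant undisturbed and unrinsed. Stain for nuclei on both membrane surfaces and the floor. Then run the human probe on sections that include the outer layer, with both control tissues. Do this before interpreting weight, since a human coating would count as rabbit growth.

In the analysis, give the proportion of wells with crossover and compare results including and excluding them. If cells cross, try fresh plates at each feeding or hanging inserts, and repeat the checks.

Finally, reserve some explants for filtered lattice-conditioned medium. Repair there supports a soluble mechanism. Its absence leaves open short-lived factors or two-way communication. Without verified separation, write that co-culture increased weight and that contact was not ruled out.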